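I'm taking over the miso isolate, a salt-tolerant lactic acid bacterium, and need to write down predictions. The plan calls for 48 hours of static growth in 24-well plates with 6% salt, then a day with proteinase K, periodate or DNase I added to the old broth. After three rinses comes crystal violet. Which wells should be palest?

All three reagents cut something, but my measurement is of bound dye. Cutting only removes material if it severs what holds that material down. Otherwise I may get the same deposit in a more absorbent form.

So I can't assume three decreases. Protease and periodate can each make this kind of film stain more strongly, possibly by letting cells ease apart while still attached. If I expected fading, I might throw out a real result as a labelling mistake.

My tentative pick is DNase. That rests on limited knowledge of similar bacteria: DNA may be the scaffold even at 48 hours, and the enzyme can lower staining in salty old broth. I'll write "possibly darker than control" for the other two. Each gets a fully matched buffer and blanks, and I'll keep unstained duplicates for attached cell counts in case the colour rises.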